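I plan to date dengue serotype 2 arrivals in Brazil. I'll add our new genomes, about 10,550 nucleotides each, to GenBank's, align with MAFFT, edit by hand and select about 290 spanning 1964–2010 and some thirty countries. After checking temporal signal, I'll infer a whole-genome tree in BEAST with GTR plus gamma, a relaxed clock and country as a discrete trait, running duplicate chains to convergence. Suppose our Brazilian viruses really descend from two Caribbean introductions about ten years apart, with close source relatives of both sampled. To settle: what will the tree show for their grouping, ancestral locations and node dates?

The tree should show the Brazilian viruses in two separate, well-supported clades, each nested among its own Caribbean relatives. The common ancestor within each clade should be assigned to Brazil, and the node joining it to its closest foreign relatives should be assigned to the Caribbean. The two Brazilian ancestors should date to roughly ten years apart, each with a credible interval of perhaps a few years.

Dengue accumulates roughly seven to ten substitutions per genome per year, so a decade of evolution supplies many informative changes. Sampling from 1964 to 2010 gives a long baseline for calibrating the clock, and the relaxed model accommodates rate differences among lineages. Because close source relatives of both introductions are included, they will separate the Brazilian groups on the tree and anchor the ancestral locations. Support may be divided among neighbouring islands while still clearly favouring the Caribbean.

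Could recombination make a single whole-genome tree misleading? Dengue can recombine, but it requires coinfection of the same cell, and recombinants rarely establish lasting lineages. To merge these groups or change their source, large tracts from divergent parents would have to be shared by the Brazilian viruses or their key relatives. Nothing here suggests that. An occasional mosaic among 290 genomes would mostly disturb its own placement and branch length, while exchange between nearly identical viruses would alter few sites. Neither is likely to erase two distinct ancestries or a ten-year gap, so the whole-genome analysis is appropriate.

I'll bracket each arrival between the split from its Caribbean relatives and the common ancestor of its Brazilian clade, since entry occurred along that branch. With close relatives sampled, those branches should be short, giving two distinct arrival windows about a decade apart.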